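Does a cell that receives a construct necessarily use it? When cultures are given three or more premixed plasmids, many cells express one without detectably expressing all, even though they take up abundant DNA. The reason is unknown. Relying on one marker overcounts complete cells and understates their output.

More generally, whenever an intervention is credited with every cell, the unaffected ones weaken its apparent effect.

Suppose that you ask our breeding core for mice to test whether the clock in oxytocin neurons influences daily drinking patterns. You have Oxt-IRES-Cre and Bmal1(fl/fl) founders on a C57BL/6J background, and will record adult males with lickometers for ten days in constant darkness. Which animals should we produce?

Inheriting Cre is like taking up the DNA, and losing BMAL1 is the outcome that may not follow. Neurons that stay rhythmic could keep drinking on schedule, leading you to discount their clock. The mechanisms need not match, so the remedy comes from mouse work.

In neighbouring CRH neurons, one Crh-IRES-Cre copy can leave floxed Bmal1 expressed and corticosterone rhythms normal, presumably through incomplete recombination. Two copies remove the protein. Evidence across labs is mixed, so treat this as something to test with your driver.

Order a small intercross of Oxt(Cre/+); Bmal1(fl/fl) mice, and co-stain oxytocin and BMAL1, scoring each neuron at both doses. If deletion needs two copies, order homozygous knockouts together with Oxt(Cre/Cre); Bmal1(+/+) controls. Proceed with them only if those controls have normal oxytocin expression and drinking.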